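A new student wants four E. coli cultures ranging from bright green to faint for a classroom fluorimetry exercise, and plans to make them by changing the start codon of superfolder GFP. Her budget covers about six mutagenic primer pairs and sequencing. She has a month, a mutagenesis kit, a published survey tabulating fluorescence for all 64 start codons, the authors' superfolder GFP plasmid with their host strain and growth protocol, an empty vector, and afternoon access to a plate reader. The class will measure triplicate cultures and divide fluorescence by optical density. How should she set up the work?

The strength of a start codon depends on its setting, including the ribosome binding site, nearby RNA folding, plasmid copy number and host. Borrowed values could therefore mislead in a different construct. This student has the same plasmid, strain and growth protocol that produced her table, so its ranking should transfer well, and there is little reason to screen widely or redesign the vector.

Her plate reader may be less sensitive, however, and the weakest codons could disappear into the fluorescence of cells and medium. That matters little because she needs only a faint culture, which can come from well above the bottom of the table. ATG should be bright, GTG and TTG somewhat lower, and codons such as CTG, ATT and ATC much dimmer. The steps will probably be uneven, and neighboring codons may overlap, but six mutants give her spare choices for the three she needs. The empty vector will show where background lies.

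The brightest culture might grow more slowly, although dividing by optical density should handle modest differences under a common protocol. Failed mutagenesis is also a manageable risk, since these are small substitutions and a month leaves room for a repeat.

She should keep the original ATG plasmid as the bright culture and use the table to choose six alternatives spanning intermediate to faint, all listed comfortably above background. The first two weeks can go to making and sequencing them. In the third, she can grow them in triplicate under the supplied protocol, timed for afternoon readings alongside ATG and the empty vector, and compare fluorescence per unit optical density just as the class will. ATG and the three mutants giving the most clearly separated levels become the classroom set, with a week to spare.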